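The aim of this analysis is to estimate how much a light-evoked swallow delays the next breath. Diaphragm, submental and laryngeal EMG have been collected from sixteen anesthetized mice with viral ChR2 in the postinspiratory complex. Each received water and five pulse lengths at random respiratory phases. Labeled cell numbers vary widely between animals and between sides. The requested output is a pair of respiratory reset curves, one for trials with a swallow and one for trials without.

Paired bursts arise from complete swallows, but sparse, uneven expression may also produce them without coordination. Pooling the two would contaminate the swallow curve. Before fitting, we will calculate laryngeal minus submental peak time and regress burst duration on pulse duration within each animal and pattern. Swallows must show a positive lag, a near-zero slope and activity beyond short pulses. Responses with a negative lag, a positive slope and activity confined to the pulse will be withheld from both curves and reported separately. Because this category is provisional, we will check our rules on water trials and compare its occurrence with blinded histology.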